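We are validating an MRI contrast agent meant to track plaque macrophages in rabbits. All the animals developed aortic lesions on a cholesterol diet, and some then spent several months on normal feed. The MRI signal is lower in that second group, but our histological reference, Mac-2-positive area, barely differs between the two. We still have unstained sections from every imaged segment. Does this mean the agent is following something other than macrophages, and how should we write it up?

Stain those spare sections with RAM11 and make that your reference for total macrophages. Mac-2 detects galectin-3, which many plaque macrophages lack. Taking cholesterol out of the diet shrinks the negative share, so macrophage content can drop while Mac-2 area hardly moves. Your agent could be right.

Pair RAM11 with galectin-3 and a nuclear stain, on the same or consecutive sections, and count entire plaques in three to five sections per rabbit. For every animal, calculate f as cells positive for both markers divided by all RAM11-positive cells. Present it as a separate phenotypic result.

As a rough cross-check, the macrophage ratio of normal feed to continued cholesterol should approximate the corresponding Mac-2 ratio × f(cholesterol)/f(normal feed). Areas and counts are different measures, so validate the MRI against RAM11 directly. Published fractions rest on few animals and cannot replace yours.

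If RAM11 is also unchanged, you have reason to question the agent. Until then, describe your histology as Mac-2-positive area and say that it leaves the macrophage total unknown.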